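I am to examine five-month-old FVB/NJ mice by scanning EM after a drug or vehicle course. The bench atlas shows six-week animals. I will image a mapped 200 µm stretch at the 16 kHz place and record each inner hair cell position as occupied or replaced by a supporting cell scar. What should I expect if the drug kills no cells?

The obvious worry is that vulnerability varies along the cochlea, but the mapped location takes care of that.

More interesting is that I will be judging older surfaces against younger pictures. Where a shape stands for a diagnosis, harmless objects of that shape swell the tally. Normal FVB/NJ cuticular plates can broaden and develop a knob by about four months, with hearing still good. If I were scoring swelling, I would need controls of the same age and sections through the plate.

But my sheet asks only whether a cell is there. A knobbed cell occupies one position, whether healthy or sick, and enlargement cannot turn it into a scar. I expect an essentially complete row, with similar counts in both groups, perhaps with broader tops than the atlas shows. I will count those cells as present and proceed normally.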